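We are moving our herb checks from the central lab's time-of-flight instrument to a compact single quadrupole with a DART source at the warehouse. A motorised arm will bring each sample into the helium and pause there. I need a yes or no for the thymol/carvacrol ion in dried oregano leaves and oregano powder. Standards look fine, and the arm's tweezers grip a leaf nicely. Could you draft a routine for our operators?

Have the arm carry a closed paper cone. Whatever the analyser, tweezered leaves can singe and flake into the inlet, so they need containing as much as powder does. Filter paper keeps the oregano in and lets its volatiles reach the detector.

Operators should wear gloves, quarter-fold a 7 cm qualitative cellulose circle (80 g/m²), fill the point and clamp it without adhesive or staples. Set a stop that parks the point on the gas axis, with the gripper outside the stream and 3 cm between outlet and inlet.

Program a 30-second pause, positive polarity and 3 L/min helium. Start with 10 mg of leaf at 350 °C and grid 50 V, or 20 mg of powder at 200 °C and grid 350 V. Cap exposures at 400 °C and one minute.

Your analyser and gripper are untested for this, and some signal loss is likely. Vary height and temperature until three replicates all give signal-to-noise above 3. Schedule empty cones for both programs and after strong lots, and have operators look for inlet dust and browned paper.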